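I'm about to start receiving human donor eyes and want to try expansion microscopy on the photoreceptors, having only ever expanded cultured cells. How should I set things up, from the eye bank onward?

I'd bank fixed tissue and expand cryosections, which handle much like cultured cells.

1. Arrange consent, ethics and biosafety approvals, and practice on pig eyes.
2. Request fixation ideally within six hours of death, since outer segments deteriorate quickly, with times and ocular history recorded.
3. Have the bank open the globe, fix in 4% paraformaldehyde for 3 hours, then 2% for 24 hours, and ship in cold PBS. Brief fixation can leave outer segments broken and swollen after expansion. This schedule is for dog retina, so first compare shape, expansion and signal with a matched piece fixed for 15 minutes.
4. Cut pieces at mapped positions with choroid attached, sink in 30% sucrose, and freeze in OCT.
5. Cut 20 µm sections, checking one per donor for intact outer segments by ordinary immunofluorescence.
6. Use your usual protocol with overnight anchoring and primaries, starting with tubulin and rhodopsin. Denature for 90 minutes at 95°C, longer if gels tear.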